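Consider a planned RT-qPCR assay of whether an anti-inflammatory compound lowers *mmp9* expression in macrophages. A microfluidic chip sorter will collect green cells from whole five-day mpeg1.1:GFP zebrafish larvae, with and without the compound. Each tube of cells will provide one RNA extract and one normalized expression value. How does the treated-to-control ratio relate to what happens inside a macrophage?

Start with what enters the tube. Such sorts contain macrophages plus cells bearing neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen markers. Lysis pools their RNA, whichever instrument reads it.

Let f be the macrophage share of that RNA, M the gene's relative abundance in macrophages, and C its abundance in the remainder. The measured level is

B = fM + (1 − f)C.

Holding M and C fixed gives ΔB = Δf(M − C). Composition alone can therefore move the ratio. To read B as M, the second term must be small in both groups, and B itself cannot tell you that.

Hence you need an independent count. Stain sorted cells by HCR in situ hybridization for *mfap4*, with *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* together in another color. The *mfap4*-only fraction estimates cell purity, a rough stand-in for f.

If either group misses a preset target, say 95%, try requiring a second macrophage reporter. Its benefit is unproven and it might exclude subsets, so count again and inspect the GFP-only cells. Run qPCR on passing sorts, and otherwise measure expression by single-cell sequencing.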